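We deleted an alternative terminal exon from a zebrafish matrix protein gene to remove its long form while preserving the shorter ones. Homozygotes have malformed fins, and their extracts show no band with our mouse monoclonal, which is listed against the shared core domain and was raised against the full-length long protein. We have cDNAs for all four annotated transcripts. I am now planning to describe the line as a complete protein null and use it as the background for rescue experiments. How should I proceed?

Both the null designation and the rescue design depend on whether this antibody can see the shorter proteins. Its immunogen included the tail you deleted. If it binds there, your mutant could contain normal amounts of the short forms and still give an empty lane, whatever domain the listing names. Settle that first.

1. Translate the four cDNAs and the predicted mutant products. Combine identical sequences, since four transcript names need not mean four proteins.
2. Align each with the complete long protein. Divide that immunogen into the universal core, any tail sequence shared with some other forms, and sequence unique to the long form.
3. Expect binding to anything containing the whole immunogen. Regard everything else as uncertain, even with an intact core.
4. Express each distinct protein in cultured cells with a tag placed away from the signal peptide and other removed regions. Include empty vector, and collect lysate and medium separately because these proteins may be secreted.
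5. Probe a single blot with the monoclonal and rabbit anti-tag in two fluorescence channels. A band in both is recognized, and a band in only the tag channel is present but invisible to your monoclonal.
6. Place the likely epitope in the segment that all recognized proteins contain and all invisible ones lack. Folding or modification can confuse this inference, so confirm it by deletion or peptide competition.
7. Reblot mutant and sibling extracts with an antibody whose entire immunogen lies within the common core, after checking that it detects your tagged short forms.

If short forms persist in the mutant, describe the allele as isoform-specific and design the rescue around restoring the long form. You would need another allele for a null background. If they are readily detected in siblings but absent from mutants, you have support for a broader loss, within the blot's sensitivity, and should test each distinct protein for rescue.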